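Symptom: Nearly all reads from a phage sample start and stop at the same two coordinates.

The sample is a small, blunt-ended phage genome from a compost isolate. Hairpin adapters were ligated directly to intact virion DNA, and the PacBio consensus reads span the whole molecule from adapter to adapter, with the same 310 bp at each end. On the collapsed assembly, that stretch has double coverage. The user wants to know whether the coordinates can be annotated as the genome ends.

This pattern is expected, and the coordinates can be used. Read edges can sit inside the true ends when a fragment library, such as an Ion Torrent preparation, underrepresents terminal DNA. In this sample, the adapters were joined to the intact molecule's own blunt ends, so each read includes both tips and there were no terminal fragments to lose. Take the consensus base next to each adapter as the terminus, arrange the genome with one repeat copy at each end, and report a 310 bp repeat.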